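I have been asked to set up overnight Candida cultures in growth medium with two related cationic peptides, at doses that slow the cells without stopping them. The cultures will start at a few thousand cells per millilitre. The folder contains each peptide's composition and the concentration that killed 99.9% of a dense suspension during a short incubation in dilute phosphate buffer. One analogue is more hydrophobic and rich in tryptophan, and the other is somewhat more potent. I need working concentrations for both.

The tryptophan-rich analogue is the detail to stop at, because it may tolerate salt far better than its relative. If I raised both doses tenfold to allow for the medium, I could get no growth with that one. My cultures have fewer cells, longer exposure and a gentler endpoint than the killing assay, which together can cancel a modest salt penalty.

I will therefore dose each peptide separately. Composition is only a clue, so I will check whether killing persists in phosphate-buffered saline. Ideally, I will also run twofold dilutions from 0.4 to 100 μM in my final medium, at my density and duration. The concentration that cuts XTT reduction by 90% is the IC90, and I will start at a quarter to a half of it.

Without that pilot, my guesses are a quarter to a half of the buffer killing concentration for a tolerant peptide, and 8 to 15 times it for a sensitive one. The evidence for these factors is thin. A parallel dilution plate must show substantial but reduced growth, with mostly intact membranes.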